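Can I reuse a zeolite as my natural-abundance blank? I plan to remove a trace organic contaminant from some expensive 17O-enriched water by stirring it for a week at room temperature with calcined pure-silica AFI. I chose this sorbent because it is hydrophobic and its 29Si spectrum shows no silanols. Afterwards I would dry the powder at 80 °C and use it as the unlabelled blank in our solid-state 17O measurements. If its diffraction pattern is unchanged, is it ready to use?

It will no longer be a blank. Pure-silica AFI takes oxygen from liquid water into its framework, starting within hours without heating, even with no detectable silanols. A week of stirring followed by drying at 80 °C replaces roughly a tenth to a half of the oxygen in such zeolites, depending on the framework. The resulting enrichment also depends on how rich your water is, and that water receives ordinary oxygen in return.

Diffraction and 29Si NMR can look almost unchanged throughout, because neither measures oxygen isotopes.

Before committing your water, split a little AFI, put half through a scaled-down treatment and keep half dry. Dry both identically, since leftover enriched liquid swamps the spectrum. Compare their short-flip-angle 17O magic-angle-spinning intensities per unit mass, using a standard of known enrichment to quantify the gain.

Any recovered powder needs its enrichment measured before reuse, and if you want to save it as labelled material, keep it out of ordinary water. For the blank, take fresh AFI from the jar.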